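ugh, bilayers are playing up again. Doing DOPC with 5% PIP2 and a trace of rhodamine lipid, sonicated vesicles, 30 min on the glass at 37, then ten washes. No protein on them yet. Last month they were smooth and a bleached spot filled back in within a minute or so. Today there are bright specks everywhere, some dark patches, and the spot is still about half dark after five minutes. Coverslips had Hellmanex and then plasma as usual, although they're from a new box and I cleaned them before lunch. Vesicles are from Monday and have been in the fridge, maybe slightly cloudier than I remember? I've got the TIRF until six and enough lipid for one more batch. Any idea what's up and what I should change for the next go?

My bet is the vesicles. Cloudiness suggests they've aggregated or grown since Monday, and those tend to stick without rupturing, giving bright specks, gaps and poor recovery. Second is the glass, since plasma-treated surfaces lose their hydrophilicity over a few hours. The new box comes third. I'd fix the first two together.

Start drying the fresh lipid now, with the PIP2 fully dissolved (it needs some methanol and a little water in the chloroform), and give it an hour under vacuum if you can. Hydrate at 0.5 to 1 mg/mL without calcium or magnesium, since they cluster PIP2. Sonicate until clear, avoiding overheating, then spin at about 20,000 g for 15 to 20 minutes and take the top portion. Meanwhile, clean more coverslips, including old-box ones if you have any, rinse thoroughly, and plasma treat just before adding vesicles.

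While the lipid dries, re-sonicate and spin some of Monday's batch, then try it alongside the untreated vesicles on freshly treated glass. If only the re-sonicated ones work, it was the vesicles. If both work, it was the wait after plasma. If neither does, suspect the new box or degraded lipid, which the fresh batch on old and new glass will separate.

For the real run, use about 0.2 to 0.5 mg/mL with 150 mM salt and your usual 30 minutes at 37. Keep the surface covered through every wash, because even brief contact with air leaves dark patches. Bleach a spot before adding any protein, and look for last month's recovery within about a minute.

Hold back half the new vesicles. If fusion is still poor, deposit them in 20 mM citrate with 150 mM NaCl at about pH 4.5 to 5, which helps PIP2 vesicles rupture, then wash into your normal buffer. If only the new glass fails, try ten minutes in 1 M KOH, a good rinse and fresh plasma.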